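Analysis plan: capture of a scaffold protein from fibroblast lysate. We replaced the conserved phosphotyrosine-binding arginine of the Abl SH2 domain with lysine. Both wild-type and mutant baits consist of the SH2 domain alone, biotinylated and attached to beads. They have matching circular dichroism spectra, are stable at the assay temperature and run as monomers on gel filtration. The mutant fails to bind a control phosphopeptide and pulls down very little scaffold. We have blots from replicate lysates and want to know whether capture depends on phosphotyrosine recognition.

A pull-down band arises when a lysate protein stays attached to the bait through the washes, so it reports binding.

More care would be needed if the readout were the activity of a kinase whose SH2 domain also activates the catalytic domain by touching it. An arginine substitution can disturb that surface while leaving the fold intact. One would then compare ligand-free wild-type and mutant ¹H-¹⁵N HSQC spectra and map the changes onto the interface before blaming lost binding. Our baits contain no catalytic domain, so there is no activating contact to lose, and the standard comparison is appropriate.

1. Quantify scaffold bands within the linear range of detection.
2. Subtract the signal from beads without bait.
3. Divide by the amount of bait recovered.
4. Calculate the mutant-to-wild-type ratio for each lysate, and report the mean with its confidence interval.

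A consistently low ratio will be reported as capture that depends on the phosphotyrosine pocket. Because lysate contains possible bridging proteins, we will leave open whether the association is direct.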